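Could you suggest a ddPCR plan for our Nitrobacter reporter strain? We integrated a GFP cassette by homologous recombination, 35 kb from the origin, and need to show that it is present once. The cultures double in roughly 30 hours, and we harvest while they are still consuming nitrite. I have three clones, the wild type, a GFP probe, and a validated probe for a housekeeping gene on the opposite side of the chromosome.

Order one more assay, for a single-copy gene within 10 kb of GFP, outside the homology arms and absent from the vector. Duplex it with GFP and report GFP/neighbor.

Your housekeeping gene is near the terminus, and partly replicated chromosomes could make one cassette read around 1.5 against it. Thirty-hour doubling is no safeguard, since replication can occupy much of that time.

The size varies, so measure neighbor/housekeeping in wild type harvested at the same stage. Also measure native site/neighbor in replicate wild-type cultures. Clones matching that baseline, near 1, support one copy.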